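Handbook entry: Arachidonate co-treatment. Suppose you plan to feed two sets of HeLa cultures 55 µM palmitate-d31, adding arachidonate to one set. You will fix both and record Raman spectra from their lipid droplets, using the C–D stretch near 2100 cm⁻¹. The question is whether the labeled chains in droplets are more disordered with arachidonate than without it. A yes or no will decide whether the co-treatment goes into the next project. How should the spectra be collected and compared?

This question asks only for a direction of change, and the band supplies that directly. Disorder broadens the C–D peak and moves it to higher wavenumber.

Standards become an issue when you want to place droplets on a numerical order scale. Oleic acid/palmitic acid-d31 mixtures fail to reproduce the ordered droplets of palmitate-loaded, fixed HeLa cells, so that job calls for the phospholipids DOPC and DPPC-d62, checked against the cells. Here nothing is fitted to a standard, and the palmitate-only cultures provide the comparison.

1. Prepare both treatments side by side in several independent experiments, with the same labeling time, carrier and fixation. This keeps handling differences from being mistaken for an effect of arachidonate.
2. Check the wavenumber axis, then alternate between treatments at the same temperature and instrument settings. Drift can move a peak, and temperature affects chain order.
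3. Sample droplets from several cells per dish. Keep the surrounding cytoplasm out of the average, since it responds little to palmitate and would dilute the contrast.
4. Subtract background and baseline identically, then normalize over 2000–2300 cm⁻¹. You can then compare shapes even if label uptake differs.
5. Measure the peak position and full width at half maximum. Disorder affects both, so each supports the other.
6. Average within each culture and compare treatments across experiments, because droplets sharing a dish are not independent replicates.

Go ahead with the direct comparison and prepare no reference mixtures. If the band is consistently broader and at higher wavenumber with arachidonate, answer yes and include the co-treatment in the next project.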